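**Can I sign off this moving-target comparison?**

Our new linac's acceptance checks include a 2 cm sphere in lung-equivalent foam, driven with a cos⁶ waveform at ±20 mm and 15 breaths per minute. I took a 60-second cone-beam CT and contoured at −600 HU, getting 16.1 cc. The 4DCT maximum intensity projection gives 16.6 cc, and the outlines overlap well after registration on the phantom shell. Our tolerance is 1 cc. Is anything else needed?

Yes, you can sign it off, and this comparison needs nothing more. Motion this large causes trouble on scans lasting around 6 seconds, where positions away from exhale appear in so few views that the contour collapses to little more than the sphere itself. Your acquisition lasted 60 seconds and sampled fifteen breaths, so those positions were seen from many angles.

Geometry gives πd³/6 + πd²A/2 = 16.8 cc for your diameter d and amplitude A, consistent with both contours. Record the 0.5 cc difference as a pass for that protocol.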